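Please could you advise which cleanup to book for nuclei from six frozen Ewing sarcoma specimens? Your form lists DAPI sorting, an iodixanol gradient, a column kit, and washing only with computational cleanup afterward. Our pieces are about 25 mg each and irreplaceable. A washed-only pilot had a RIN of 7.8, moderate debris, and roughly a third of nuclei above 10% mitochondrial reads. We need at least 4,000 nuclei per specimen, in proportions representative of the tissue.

I'd provisionally book washing only with computational cleanup, which loses the fewest nuclei. Your pilot's RNA is good and Ewing sarcoma often contains dying regions, so the high-mitochondrial nuclei may be real tumor cells, and discarding them could distort proportions.

Check this in the pilot first. Correct ambient RNA, remove doublets, try a mitochondrial ceiling near 50%, and subcluster the high-mitochondrial nuclei. Keep them if they have clear lineage markers, good intronic fractions and gene counts, ideally supported by cleaved caspase-3 on an adjacent section. Then target 8,000 to 10,000 per specimen, and report proportions with and without them.

If they look like debris, book DAPI sorting, provided crude yields exceed roughly 100,000 nuclei. Ewing sarcoma is usually very cellular, so 25 mg of viable tumor should tolerate the losses. Request a 100 micron nozzle, low pressure, and cold collection into a coated tube containing 1% BSA and 0.2 to 1 U/µL RNase inhibitor. Include every ploidy peak and avoid tight scatter gates, which favor particular nuclear sizes. Collect 30,000 to 50,000 nuclei if possible, recount, and load promptly to recover about 7,000, leaving room for QC.

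If sorting, run leftover pilot material or one specimen first, ideally comparing cell proportions with a washed aliquot. Check it under the microscope too, because mitochondria attached to nuclei will survive sorting and may need slightly longer lysis.

Iodixanol suits larger, debris-heavy pieces but risks selective losses at this size, while a column is mainly useful if no sorter is available. Once you have settled the method, use it for all six.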